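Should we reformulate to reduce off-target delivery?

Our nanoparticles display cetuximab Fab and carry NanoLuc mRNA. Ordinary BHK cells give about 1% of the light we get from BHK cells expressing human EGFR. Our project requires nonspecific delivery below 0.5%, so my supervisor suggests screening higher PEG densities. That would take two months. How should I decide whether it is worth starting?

Best answer: First find out whether you have actually missed the specification. BHK cells come from hamster, and your Fab may be delivering through their own EGFR. People assume otherwise because cetuximab fails to recognize the mouse protein, but rodents need not behave alike. You could spend two months suppressing correctly targeted uptake.

Plate both lines with vehicle, particles alone, and particles following an hour with free cetuximab. Leave the antibody in. Try 80 µg/mL and verify that more gives no further inhibition. Normalize the readings and subtract the matching vehicle values.

Now calculate 100 × blocked/unblocked for the engineered line, and compare that with 0.5%. Trust it if an isotype antibody fails to inhibit and particles with an irrelevant Fab read close to the blocked wells. If you pass, this criterion gives you no reason to reformulate. If you fail, start screening.

A repeatable drop in blocked BHK wells would point to hamster EGFR, which staining can support and knockdown can confirm. Support for this route is sparse and comes from another delivery system, so your particles may really be sticky.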